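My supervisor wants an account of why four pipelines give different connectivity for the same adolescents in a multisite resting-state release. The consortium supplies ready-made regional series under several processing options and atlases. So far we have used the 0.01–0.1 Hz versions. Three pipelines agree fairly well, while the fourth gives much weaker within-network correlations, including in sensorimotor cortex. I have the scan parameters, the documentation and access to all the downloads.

Most people would tabulate the documented differences and pick a favourite, probably motion regression. That assumes every labelled step ran. Yet ABIDE's "filtered" NIAK files equal its unfiltered files, unlike those of its other three pipelines. That fault belongs to one release, so I need to examine ours directly.

1. I will download filtered and unfiltered variants from every pipeline for identical subjects and one atlas, then compute max|filtered − unfiltered| per subject. Zero means the option had no effect.

2. I will plot spectra using each site's repetition time to establish what any duplicates contain. Strong attenuation above 0.1 Hz is the deciding sign, because detrending alone can empty the lowest frequencies. Everything else depends on these first two checks.

3. I will match the processing, either by using truly unfiltered series throughout or by filtering them all myself.

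4. I will transform correlations with z = arctanh(r) and calculate within-subject pipeline gaps per network, before and after matching. Their difference estimates the mismatch's contribution. If I expand to several atlases, I will model each edge with pipeline, filter, atlas and their interactions, plus random intercepts for site and subject within site. I will refit without any suspect pipeline, since duplicates dilute the filter effect and create a false interaction.

5. With the atlas fixed, I will subtract mean between-network correlation from mean within-network correlation. A value near zero sends me to check region ordering and alignment before interpreting it.

A missing filter should blur networks slightly and shift z by a few hundredths. That expectation rests on limited evidence, so my own matched comparison takes precedence. Our gap is large, and I expect most of it to remain.

My report will lead with any verified mismatch and its measured share. Motion regression, scrubbing, slice timing, smoothing and registration stay untested explanations until I vary them individually.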